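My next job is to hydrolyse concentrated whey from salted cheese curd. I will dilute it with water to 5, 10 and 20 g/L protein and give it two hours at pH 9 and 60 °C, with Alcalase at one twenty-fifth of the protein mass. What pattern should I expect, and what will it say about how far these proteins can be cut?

Running short of enzyme at high loading is no concern, since the dose rises with protein. However, I am feeding an unrefined liquid to a sensitive reaction, and bystanders in such liquids often dampen the response. In mass spectrometry, detergents and polymers that survive peptide cleanup probably explain some missed identifications by weakening the signal.

My bystanders are salts and other small solutes. I suspect low hydrolysis, perhaps falling with loading, which I might wrongly blame on the proteins. Citrated bovine plasma loses about a third even at 5 g/L, though whey may differ.

I cannot assume my weakest mixture is unhindered. I will dialyse a portion cold, with a membrane tight enough to retain whey's small proteins, until the water stays near 1 µS/cm. After remeasuring protein, I will digest both preparations at 5 and 20 g/L. Suppression should show as higher dialysed values.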